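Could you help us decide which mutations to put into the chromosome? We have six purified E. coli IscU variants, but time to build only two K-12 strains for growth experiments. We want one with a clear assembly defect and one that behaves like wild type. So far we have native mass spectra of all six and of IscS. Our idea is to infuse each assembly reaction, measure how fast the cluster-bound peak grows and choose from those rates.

The customary way to do this is in ammonium acetate, and it could lead you to build the wrong strains. Acetate inhibits IscS-driven assembly. If every scaffold is waiting for sulfur, a defective one may keep pace with wild type and end up as your supposedly normal control.

First, move IscS, wild-type IscU and all six variants into deoxygenated 200 mM ammonium formate, pH 8.0, under less than 2 ppm oxygen. Remove zinc equally thoroughly from every scaffold, since it prevents iron binding and could imitate a defect.

Second, fix one recipe throughout: 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added last. Extra enzyme crowds the spectrum with +32 Da sulfur adducts, and scaffold above about 15 µM may clog some nebulizers.

Third, establish whether your ranking survives the buffer, because assembly is slower even in formate than in Tris/NaCl. Monitor each protein anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Calculate ε = A/(IscU concentration × path length), and estimate inhibition from the ratio of initial slopes. Hold back any variant that changes rank.

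Fourth, spray new reactions as soon as IscS goes in, logging the delay to the first scan. Follow the cluster-bound share of total IscU signal for 25–30 minutes and check it against the absorbance curves.

Fifth, verify the product, expected roughly 174–176 Da above the bare scaffold. Iron-57 should add about 2 Da, and sulfur-34 cysteine about 4 Da. Sulfur adducts alone are no evidence of assembly, as they need no iron.

Finally, pick one variant that is consistently slow and one that consistently matches wild type. These are relative rates in formate, and your growth experiments will have to establish what they mean for cells.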